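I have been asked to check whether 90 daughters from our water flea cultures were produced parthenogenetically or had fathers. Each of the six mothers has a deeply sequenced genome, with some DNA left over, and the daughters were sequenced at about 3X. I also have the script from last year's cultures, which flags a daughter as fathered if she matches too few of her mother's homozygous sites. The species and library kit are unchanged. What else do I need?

I need to know how well each mother matches herself at 3X. Some genotypes mismatch their own DNA enough to mimic a father's alleles, even with ploidy, depth and kit unchanged. I don't know whether water fleas do, so I'll measure it. I'll make one to three fresh libraries per mother, sequence them like the daughters, and score their homozygous matches against her deep genotype. Downsampling would miss variation between libraries. I'll plot scores by mother and calibrate any low group separately. Daughters scoring like their mother's replicates show no evidence of a father, whatever the script says.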